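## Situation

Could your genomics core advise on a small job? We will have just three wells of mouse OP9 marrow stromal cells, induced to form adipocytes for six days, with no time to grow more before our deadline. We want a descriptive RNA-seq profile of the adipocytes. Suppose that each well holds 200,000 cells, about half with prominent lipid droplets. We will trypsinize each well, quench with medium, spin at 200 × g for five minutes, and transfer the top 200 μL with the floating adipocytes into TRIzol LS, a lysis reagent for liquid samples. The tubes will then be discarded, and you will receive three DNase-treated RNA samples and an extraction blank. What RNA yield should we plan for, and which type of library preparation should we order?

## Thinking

About 100,000 adipocytes per well, at perhaps 10 to 20 pg of RNA each, would give 1 to 2 μg. That is ample, provided those cells reach the lysis tube, so I should follow them through the harvest.

Could lipid spoil the extraction? There is little of it at this scale, and TRIzol LS at the proper ratio should cope. Trypsin may induce some stress transcripts, but a descriptive profile can tolerate that.

Then they take the top 200 μL, assuming the adipocytes float. Cells from adipose tissue do, being almost entirely fat. How much fat does it take? With lipid at about 0.91 g/mL, the rest of the cell near 1.06 and medium near 1.01, I get roughly a third of the cell volume just to break even. From general knowledge of cultured adipocytes, I expect day-six OP9 cells to have multiple droplets in plenty of cytoplasm. Twenty droplets 3 μm across would look prominent in a 20 μm cell, yet fill only 7 percent of it. Even at 5 μm they would barely approach neutral buoyancy.

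So most of these adipocytes will probably pellet with the undifferentiated cells, and the pellets are going in the bin with no cultures to replace them. Would a low-input kit rescue the top fraction? It might produce libraries, but from a few unusually fatty cells and debris from ruptured ones. The blank would not expose that bias.

A denser medium might separate the cells, but I would not develop that method on the only three wells. Lysing everything sacrifices purity, yet reliably captures the adipocytes.

I am fairly confident that the planned harvest would yield very little, possibly nanograms or less, so I would advise skipping trypsin and flotation. They should photograph each well to record the differentiated fraction, lyse it in place, and describe the result as a profile of cultures containing about half adipocytes. On that basis, they can plan for roughly 2 to 4 μg per well and order standard stranded poly(A) libraries.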